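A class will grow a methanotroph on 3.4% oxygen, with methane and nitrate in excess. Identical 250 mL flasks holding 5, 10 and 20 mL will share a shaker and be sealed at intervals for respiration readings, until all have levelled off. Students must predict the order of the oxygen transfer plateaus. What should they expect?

With so little gas available to consume, uptake can erode the very gradient that sustains it. Headspace oxygen falls as these cultures respire, which probably helps to stretch the approach to each plateau over several hours. That would mislead anyone using the plateau to time the end of exponential growth.

The class, however, needs only the order of the final heights, and every flask will be followed until it is level. The route taken does not affect that order. All receive the same gas, and a smaller fill exposes more surface per millilitre, giving a larger transfer coefficient.

The usual prediction stands: 5 mL highest, 10 mL next, and 20 mL lowest. Read the plateaus directly and rank them.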